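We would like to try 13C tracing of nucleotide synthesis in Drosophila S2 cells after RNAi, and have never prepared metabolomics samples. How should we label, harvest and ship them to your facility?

I'd use uniformly labelled 13C glucose, which labels nucleotide ribose strongly. For de novo base synthesis specifically, amide-15N glutamine is better.

1. Prepare four replicates of about 3 million cells per condition, including control dsRNA and unlabelled samples. Verify knockdown and cell counts in parallel wells.
2. Substitute tracer for the normal glucose, using dialysed serum and ideally no yeast extract, which supplies unlabelled precursors. Pilot 1, 6 and 24 hours.
3. Pellet for one minute at 1,000 g, rinse quickly with cold saline (avoid PBS) and add 0.5 mL of 80% methanol chilled on dry ice.
4. Vortex, spin cold at full speed and store supernatants at -80°C.
5. Ship overnight on dry ice early in the week, with extraction blanks and a sample list. Confirm solvent and shipping requirements with us before harvesting.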